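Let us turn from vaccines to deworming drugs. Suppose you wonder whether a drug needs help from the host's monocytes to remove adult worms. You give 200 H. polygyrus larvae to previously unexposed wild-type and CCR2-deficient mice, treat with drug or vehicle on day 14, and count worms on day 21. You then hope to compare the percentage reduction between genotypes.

But will your knockouts reach treatment day? Larvae leave the intestinal wall on days 7–9, when unvaccinated CCR2-deficient mice can die with intestinal bleeding. Vaccinated ones survive, but here neither knockout arm is vaccinated. The evidence is slim, so pilot a few, with humane endpoints and close observation on days 6–10. If you lose animals, compare larval establishment between genotypes on days 5–6. That cannot answer your drug question, so also pilot a lower dose for every group. Always show survival beside burdens, because a few survivors may be unrepresentative.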